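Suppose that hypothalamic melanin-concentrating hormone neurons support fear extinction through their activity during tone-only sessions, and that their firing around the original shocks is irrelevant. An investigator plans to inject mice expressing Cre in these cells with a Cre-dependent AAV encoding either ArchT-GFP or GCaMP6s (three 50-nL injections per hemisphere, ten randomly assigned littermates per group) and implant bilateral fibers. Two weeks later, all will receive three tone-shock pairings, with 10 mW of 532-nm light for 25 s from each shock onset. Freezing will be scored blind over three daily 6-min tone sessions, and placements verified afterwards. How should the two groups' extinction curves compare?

On your premise, the light arrives when these neurons' firing does not matter, and it is absent when their firing does. A group difference would therefore need some effect that persists into the tone sessions.

One candidate is damage from ArchT expression itself. Heavy, prolonged expression of a membrane protein can harm neurons, and losing these cells would slow extinction regardless of when the light was delivered. But that would require substantial impairment of the population. ArchT is essentially inactive in darkness, and two weeks of expression from modest injection volumes is normally well tolerated. The controls also undergo the same surgery and carry a viral transgene. I think this is unlikely to matter, although counting melanin-concentrating hormone cells in your placement sections would be an easy check.

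Another candidate is an aftereffect of illumination. Continuous green light at 10 mW can warm nearby tissue, roughly by a degree or two at most, but both groups receive it. Proton pumping can also shift pH and cause rebound firing at light offset, specifically in the ArchT group. With only three 25-s exposures, those changes should subside within seconds to minutes. Any rebound would fall in the conditioning period, where you have stipulated that firing is irrelevant, and the cells should have recovered well before extinction.

Finally, GCaMP6s buffers calcium, so it is not a perfectly inert control. It would have to suppress these neurons' output appreciably to slow extinction, which is unlikely at ordinary expression levels over this interval.

You should expect the two curves to overlap within sampling error, with similar initial freezing and a similar decline within and across the three sessions. That null result would be fully compatible with the neurons supporting extinction. To reveal that role, you would need to deliver the light during the tone-only sessions, when the ArchT group should extinguish more slowly.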